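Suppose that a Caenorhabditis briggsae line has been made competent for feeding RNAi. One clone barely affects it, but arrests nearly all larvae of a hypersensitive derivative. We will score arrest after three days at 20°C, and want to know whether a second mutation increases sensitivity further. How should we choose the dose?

The outcome is all or none, and the treatment produces it only in a sensitized background. Such a treatment may barely carry each individual past a threshold, so that a small reduction releases almost all of them together.

Here the dose is the share of RNAi bacteria in the lawn. Halving it could let both genotypes grow, concealing any enhancement. In C. elegans, limited evidence indicates that replacing just a third of a cel-1 culture with vector can cut arrest of lin-35 mutants from nearly complete to about 5%, probably through such a threshold. For C. briggsae, this is a suspicion for a pilot to settle.

Concentrate that pilot between half and full strength. Mix density-matched RNAi and empty-vector cultures at 100%, 85%, 75%, 67% and 50% RNAi, going lower only if arrest stays high. Choose the strongest mixture that arrests roughly 5–20% of the single mutant, since detecting an increase needs no higher baseline.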